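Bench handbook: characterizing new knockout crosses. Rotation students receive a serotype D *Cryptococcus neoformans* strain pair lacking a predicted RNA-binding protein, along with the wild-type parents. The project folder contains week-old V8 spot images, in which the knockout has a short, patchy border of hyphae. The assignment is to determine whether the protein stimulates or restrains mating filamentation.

1. Leave direction open for now. Removing a repressor can produce hyphae within about 8 hours and still give a poor border days later.
2. Combine partners equally at matched cell counts and try several dilutions. You need separated cells, but wild type must still filament.
3. Run each suspension down a slide thinly coated with V8 agar to create a sparse interior. Spread each parent alone too, since derepressed cells may filament without a partner.
4. Hold slides at 26°C with equal lighting and no drying, so conditions cannot explain differences.
5. Examine at about 8–9, 18 and 44 hours. Time the first look before wild type has many hyphae, or you will miss the lead.
6. At 100–200×, divide filaments by microcolonies in interior fields of comparable density. This is the deciding score, because even slide edges can mislead later. An earlier start with higher scores indicates a repressor, and a delayed start with lower scores supports an activator.
7. Check your call against overexpression and parallel spots, since other groups have not consistently seen this reversal.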